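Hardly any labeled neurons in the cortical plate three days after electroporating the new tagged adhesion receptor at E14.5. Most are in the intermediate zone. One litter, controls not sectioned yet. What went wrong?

Possibly nothing. At E17.5, many neurons electroporated at E14.5 are normally still in the intermediate zone. Section the controls first, comparing matched regions.

- If controls look similar, it is probably timing. Collect the next litter at E18.5 to P2.
- If controls are further along, suspect excess adhesion from overexpression, especially if the brightest cells lag most. Reduce the plasmid to 0.1 to 0.5 µg/µl, or use a NeuroD1 promoter to spare progenitors.
- If low doses still stall, compare untagged receptor. Normal migration with that implicates the tag, so move it or use a small epitope.

Stain your existing sections for the tag, since dim cortical plate neurons are easily missed. Next time, include a cytosolic fluorescent marker and score at least three embryos per condition across two litters.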